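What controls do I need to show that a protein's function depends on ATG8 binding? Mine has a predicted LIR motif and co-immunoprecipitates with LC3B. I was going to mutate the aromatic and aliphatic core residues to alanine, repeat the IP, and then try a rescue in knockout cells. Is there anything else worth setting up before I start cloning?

Test against all six ATG8s, using both your alanine mutant and a short deletion of the core plus its C-terminal flank. Alanine mutants sometimes lose LC3B but hold on to most of the family, so a successful rescue could wrongly persuade you that ATG8s are irrelevant.

Try deleting −1 through +8, with the aromatic residue as 0, and steer clear of localization signals. If the motif is inside a folded domain, skip deletion and perturb the ATG8s instead.

Pull down FLAG-tagged versions with GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Include plain GFP, and blot for p62 to show the baits work. Normalize recovery to input and captured bait. You want a large, repeatable loss with every paralog your wild type binds, without altered expression, localization or stability.

Then rescue with both mutants, and cross-check with single-paralog knockdowns, because deletions can have side effects. This deletion window hasn't been widely tested. Plenty of LIRs need only the two alanines, so use those if your panel shows they do the job.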